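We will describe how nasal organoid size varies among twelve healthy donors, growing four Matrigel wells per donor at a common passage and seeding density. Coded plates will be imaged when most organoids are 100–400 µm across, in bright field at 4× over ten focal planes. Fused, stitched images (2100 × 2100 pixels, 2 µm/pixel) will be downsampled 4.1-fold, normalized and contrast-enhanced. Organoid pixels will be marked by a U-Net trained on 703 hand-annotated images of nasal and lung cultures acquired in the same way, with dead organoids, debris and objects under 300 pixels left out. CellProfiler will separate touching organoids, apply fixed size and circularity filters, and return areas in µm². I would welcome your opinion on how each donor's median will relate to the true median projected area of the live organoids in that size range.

The first thing I would weigh is whether a network working on downsampled, unstained images puts the boundary where a person would. Your working pixels are 8.2 µm, so organoids of 100–400 µm span about 12–49 pixels. A consistent half-pixel error all round the edge would change area by roughly 16% at 100 µm, 8% at 200 µm and 4% at 400 µm. However, pixel rounding falls on both sides of the true edge and largely averages out. Organoids this large have clear bright-field rims, and the network learns from plenty of hand-drawn outlines acquired in the same way, so a large systematic offset is unlikely. To reorder donors, the offset would also have to differ between them by an amount comparable to their real size differences.

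Selection could matter too, since splitting and circularity filtering may mishandle touching or budded organoids. Those errors would have to be common and size-dependent to move a median much, and nothing here suggests such crowded or irregular cultures.

The 300-pixel cutoff depends on the image scale. On the acquired images, it corresponds to a diameter of about 39 µm, safely below your range. On downsampled images, it would correspond to about 160 µm and would raise the medians. Since it describes the annotation of acquired images, I take the first meaning, which is easy to confirm.

I therefore expect each donor's median to lie close to the true median projected area of live organoids in that range, roughly within 5–10%, with much of any bias shared across donors. Substantial donor differences and their order should be preserved, although near ties may swap. Provided the size filter matches 100–400 µm (about 7,850–125,700 µm²) and the area conversion uses the mask's actual pixel size, the plan is sound as it stands.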